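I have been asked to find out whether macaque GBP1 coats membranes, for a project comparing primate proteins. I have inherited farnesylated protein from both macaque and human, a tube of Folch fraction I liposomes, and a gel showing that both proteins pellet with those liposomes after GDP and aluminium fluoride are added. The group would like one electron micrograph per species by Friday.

My first concern is that the human control will probably fail on this lipid. With Folch, activated human GBP1 mostly tucks its farnesyl groups into its own discs and stacks. Those sediment unaided, so the gel cannot tell me whether either protein bound. Adding phosphatidylserine or PI(4,5)P2 would supply more charge without rescuing the control.

I will make brain polar lipid extract my reference, and run Folch with and without 25% cholesterol beside it. I expect human GBP1 to bind the polar extract and the cholesterol mixture. However, reports from different labs are mixed, and I cannot assume the macaque protein shares this preference, so both proteins need testing on all three.

I will put Alexa Fluor 488 near each C-terminus and 0.5% rhodamine-PE in the vesicles, then look for increased FRET on activation. Afterwards I will stain tenfold dilutions, including lipid-free reactions, and search between the vesicles too. I will report a coat only where a FRET rise accompanies a fringe tracing the membrane.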